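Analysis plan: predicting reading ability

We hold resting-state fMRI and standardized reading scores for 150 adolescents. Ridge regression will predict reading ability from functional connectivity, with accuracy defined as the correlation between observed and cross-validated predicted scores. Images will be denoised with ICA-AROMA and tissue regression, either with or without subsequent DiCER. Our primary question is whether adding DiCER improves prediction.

Conventional practice is to denoise once and repeat the cross-validation, which leaves every fold dependent on the same randomly initialized ICA. That randomness persists at cohort level and is amplified by DiCER. Accuracy may shift by a few hundredths between reruns, as much as the benefit we seek. Because the evidence is sparse, we will measure this variation directly.

We will generate ten decompositions per adolescent from recorded seeds and verify that they differ. Each cohort repetition will proceed independently through both arms, with freshly estimated tissue signals, DiCER regressors, connectivity and prediction models. Participants, atlas, DiCER settings and folds will remain fixed. Connectivity will never be averaged over repetitions.

For each arm, we will report the mean and range of accuracy, alongside those of the motion-connectivity correlation summaries (QC-FC). Repetitions will be added until s/√K, where s is the standard deviation over K repetitions, is small beside the difference between arms. A paired participant bootstrap of the run-averaged difference will address sampling uncertainty. Any advantage that reverses between repetitions will be declared run-dependent.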